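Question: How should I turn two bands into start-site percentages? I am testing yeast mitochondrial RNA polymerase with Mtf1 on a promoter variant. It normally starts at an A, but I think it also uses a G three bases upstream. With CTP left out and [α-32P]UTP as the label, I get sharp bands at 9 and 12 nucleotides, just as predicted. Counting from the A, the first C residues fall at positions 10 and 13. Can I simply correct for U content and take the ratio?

Best answer: That would give only a ceiling on upstream use. Trace CTP or misincorporation can carry A-started RNA past position 10 to stall before 13, which also makes a sharp 12-mer.

Repeat under identical conditions with [γ-32P]ATP as the only label, without phosphatase, alongside an inactive-polymerase control. Only A-started RNA should show up, so its 12-mer/9-mer ratio, r, measures the leak. From your original 12-mer signal, subtract r × (9-mer signal) × (U count of the A-started 12-mer)/(U count of the 9-mer), then calculate percentages. Until then, upstream use could be zero.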